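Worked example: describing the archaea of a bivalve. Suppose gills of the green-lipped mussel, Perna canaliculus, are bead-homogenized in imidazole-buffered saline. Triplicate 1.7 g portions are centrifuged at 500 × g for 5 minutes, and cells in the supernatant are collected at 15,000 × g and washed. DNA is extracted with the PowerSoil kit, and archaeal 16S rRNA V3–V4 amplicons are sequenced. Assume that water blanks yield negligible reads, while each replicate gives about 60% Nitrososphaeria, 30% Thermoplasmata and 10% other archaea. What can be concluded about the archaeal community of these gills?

My first question is whether the cells reaching the extraction represent those in the gill. The slow spin removes tissue fragments, and any archaea still attached would go with them. However, gill is thin, soft tissue, and bead homogenization should release most surface and intracellular microbes. At 500 × g for five minutes, micron-sized cells and small clumps mostly stay suspended, while 15,000 × g collects them well. To reverse a two-to-one ranking, I would need Thermoplasmata to be recovered less than half as efficiently as Nitrososphaeria. Marine members of both groups are generally small cells, and nothing here suggests such selective loss, so I expect at most a modest shift.

Next I wonder about contamination, since archaea are probably scarce in this tissue. Reagent DNA would have to supply much of the signal to explain the pattern. The nearly empty blanks argue against that, and these groups make sense in a marine animal.

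I also need to allow for amplification bias. Archaeal primers do not match all lineages equally, which could move the percentages or hide a minor group, and the triplicates would share that bias. This limits how literally I take the numbers, but gives me no particular reason to doubt that both groups are major components.

I would conclude that the archaeal community recovered from these gills is reproducibly dominated by Nitrososphaeria, at about 60% of archaeal reads, followed by Thermoplasmata at about 30%, with other archaea making up 10%. That is a sound description of relative composition. It does not measure total archaeal abundance or activity, and because both classes are common in seawater, it leaves open whether they live on the gills or were captured during feeding.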